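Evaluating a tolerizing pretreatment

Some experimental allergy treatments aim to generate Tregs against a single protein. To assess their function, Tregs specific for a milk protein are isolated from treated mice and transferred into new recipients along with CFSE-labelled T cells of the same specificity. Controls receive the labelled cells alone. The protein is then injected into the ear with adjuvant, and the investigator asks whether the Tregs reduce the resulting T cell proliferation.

The answer requires absolute counts and CFSE profiles from several organs on successive days. Divided cells normally move out of the draining node, and antigen-specific Tregs seem to slow this movement as well as division itself. An isolated day 3 node can consequently make suppression look like stimulation. Precursor-corrected indices offer no remedy, since they too omit the emigrants.

Begin with harvests on days 3, 4 and 5, allowing at least three to five animals for each group and day. From each, process the draining auricular node, spleen, injected ear and a remote node. Exclude Tregs from responder counts, and measure apoptosis and viability.

Read the organs as a set. Reduced proliferation is supported by brighter CFSE and smaller populations across sites, with apoptosis unchanged. Retention is suggested by extra divided cells in the node and fewer in spleen and ear. Node counts that climb with Tregs while control counts drop point to delayed exit.

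Retention has only been inferred, in an infection setting. Adjuvant may change its size and timing, so first check the sampling window using responders alone.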